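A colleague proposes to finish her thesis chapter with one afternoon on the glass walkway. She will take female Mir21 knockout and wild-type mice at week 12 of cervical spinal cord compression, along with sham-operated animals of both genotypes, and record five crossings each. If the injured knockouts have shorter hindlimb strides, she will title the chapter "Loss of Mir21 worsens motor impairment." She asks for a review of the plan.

That title would get performance backwards. In female mice at this stage of neck compression, Mir21 knockouts do take shorter hindlimb strides than wild types, but they swim faster and last longer on a rotating rod. The walkway alone hides an advantage of more than half.

Her most valuable addition is a swim test. She should film all four groups in water at 25–30°C and divide distance by time over continuous swims without wall contact. Strides should be compared at matched walking speed.

The knockouts also respond more strongly to stimulation, which makes guarding against pain a candidate explanation, though an unproven one. After an hour of acclimatization, she should touch each paw ten times with a 0.4 g von Frey filament and count withdrawals.

If the sham knockouts show the same stride gap, it is a baseline trait, and each genotype should be compared with its own shams.

I would approve the plan with these additions, and have her report walking and swimming as separate findings wherever they disagree.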